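Can closing a route into a cell leave more material inside? When uridine is measured by mass spectrometry, a broad transporter blocker can increase the amount in control cells, possibly because it also stops their own uridine escaping.

Conversely, yeast can rebuild chromatin at a DNA break without any visible gain in the chemical tag that identifies fresh histones, probably because enzymes promptly remove it. In both cases, how much is found depends on how long it stays.

Exercise

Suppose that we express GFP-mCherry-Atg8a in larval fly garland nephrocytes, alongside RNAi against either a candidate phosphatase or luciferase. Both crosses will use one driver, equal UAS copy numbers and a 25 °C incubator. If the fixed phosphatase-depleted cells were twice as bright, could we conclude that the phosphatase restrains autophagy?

Solution

That inference equates abundance with activity, although material also piles up when clearance stalls. The reporter, like the histone tag, is probably short-lived, and autophagy clears it. Bright cells may thus resemble those retaining uridine, and the phosphatase could actually promote autophagy.

Nephrocytes may offer neither scorable autophagosomes nor trustworthy mCherry, so quantify GFP over whole cells. Subtract background, and express each animal's mean relative to the luciferase animals. A decrease suggests more autophagy, and a doubling suggests less. Not every lab sees this pattern, so test that Atg5 RNAi raises GFP and Tor RNAi lowers it. Then seek confirmation by electron microscopy, since synthesis and cell size also affect intensity.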